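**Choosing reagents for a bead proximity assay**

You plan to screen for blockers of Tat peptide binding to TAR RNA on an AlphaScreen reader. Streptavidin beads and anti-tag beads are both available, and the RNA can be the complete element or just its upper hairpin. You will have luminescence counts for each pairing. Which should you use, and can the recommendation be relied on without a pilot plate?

Most people would start with the pairing that gives the most counts. In Tat-TAR TR-FRET, that rule selects nonspecific signal. Biotin-streptavidin detection on either partner gives signal even when the RNA's binding bulge is deleted, and full-length TAR also stays bright without it. FLAG-peptide, europium anti-FLAG and a 31-nucleotide Cy5 hairpin are dimmer but respond to inhibitors.

**Action.** Compare each bead pairing with its no-peptide background. Substitute an identically tagged binding-site mutant for each partner in turn, and require the counts to fall well toward that background. Also require competition by excess untagged wild-type peptide or RNA, with none from untagged mutants. If a pairing fails, change the capture system or RNA and repeat.

**What you can rely on.** You can adopt these acceptance rules now, because counts alone never identify a binding site. The reagent choice needs a trial. The failures are known from TR-FRET in one buffer, so antibody capture with a short hairpin is only a reasonable first candidate on beads. Run the pilot before ordering in bulk.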